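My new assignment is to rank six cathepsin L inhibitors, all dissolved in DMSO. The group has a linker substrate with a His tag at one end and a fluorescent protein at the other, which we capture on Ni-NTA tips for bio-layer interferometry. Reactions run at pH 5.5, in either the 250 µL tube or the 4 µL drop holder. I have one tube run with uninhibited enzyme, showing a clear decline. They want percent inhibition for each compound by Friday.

The pairing of nickel capture with pH 5.5 is what matters here. The tag binds weakly, so substrate will leach into a tube, and even complete inhibition would look partial. In a drop, I expect essentially no net loss, though cleaved fragments will still escape.

At 2200 rpm, my sequence will be a 30-second tube baseline, saturating loading in a drop (14 µM for 60 seconds to start), and a 60-second tube wash. The essential addition is a 30-second wash in a fresh 4 µL drop, with DMSO matched to the reaction. This halts the decline and gets the vessel shift out of the way. I'll then exchange it for 4 µL of enzyme with inhibitor.

I'll fit −Δsignal/Δtime from about 2 to 10 seconds and subtract the drop blank. Percent inhibition is 100 × (1 − inhibited rate/solvent-control rate), at equal loading and with enzyme in its proportional range.

Stability in drops hasn't been widely tested, so buffer and fully inhibited enzyme must read flat first. If they still fall, I'll change the capture chemistry.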